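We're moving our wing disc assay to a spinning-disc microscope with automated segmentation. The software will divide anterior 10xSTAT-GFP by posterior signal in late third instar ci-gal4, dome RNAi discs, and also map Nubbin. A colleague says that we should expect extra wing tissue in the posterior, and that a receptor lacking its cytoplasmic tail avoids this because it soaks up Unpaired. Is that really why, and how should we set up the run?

**Cause.** That explanation is only a possibility. Truncated Dome does trap Unpaired, and it inhibits anteriorly without producing ectopic wing, but the first has not been shown to explain the second. The RNAi effect is established: JAK/STAT restricts its own ligand, so knockdown raises upd expression, and posterior cells signal above normal and form ectopic wing. On any microscope, dividing by that posterior inflates the knockdown.

**Remedy.**

1. Replace the RNAi with UAS-domeΔCYT, driven by ci-gal4 at 25 °C. If you need dome RNAi, coexpress the truncated receptor and use a hairpin against the deleted intracellular region, such as VDRC 106071, which spares the transgene.
2. Raise driver-only larvae in parallel. Image GFP and Nubbin at identical settings, with automatic exposure switched off.
3. Have the software divide each compartment by the matching region of the control discs, and confirm that the anterior reporter falls.
4. Allow the posterior as a baseline only if its GFP and Nubbin match the controls for that driver and stage. Otherwise, keep normalizing to the separate discs.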